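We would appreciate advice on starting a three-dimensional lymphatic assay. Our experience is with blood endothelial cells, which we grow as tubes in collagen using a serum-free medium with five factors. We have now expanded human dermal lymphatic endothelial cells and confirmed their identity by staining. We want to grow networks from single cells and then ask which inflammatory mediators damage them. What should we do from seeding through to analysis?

The essential change is to add four drugs from the first feed. On your usual factors alone, lymphatic cells produce mostly cords with few lumens, and these seem to fall apart. Excess contractility and regression signaling are suspected, though unproven.

1. Embed passage 3–9 cells in 2.5 mg/mL collagen I at 2 million/mL, and let it gel for 30 minutes.
2. Have ready Medium 199 containing Reduced Serum Supplement II with insulin, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each.
3. Complete it with forskolin at 10 µM and IBMX at 100 µM to elevate cyclic AMP, the p38 inhibitor SB239063 at 10 µM, and the HDAC6 inhibitor tubacin at 10 µM. Feed straight away. You need no VEGF-C or phorbol ester.
4. Leave the drugs out of some wells, and film from seeding to separate failed assembly from collapse. With the drugs, look for vacuoles, then open lumens and branches over 48–72 hours.
5. Exchange the complete medium at 48 hours, and add your mediators. As a positive control, give 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together for 24 hours, which overrides the drugs. For a protected group, swap tubacin for 10 µM TCS HDAC6 20b and include 25 µM SB415286.
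6. Fix at 72 hours, label CD31, confirm lumens in confocal cross-sections, and quantify tube area at positions chosen beforehand.

Be careful with any mediator that seems harmless, because the drugs could hide its action. Repeat that test with the drugs withdrawn at 48 hours, comparing stimulated and unstimulated gels.

This approach comes from a single laboratory and has no numerical effect size, so let your own controls show the benefit. Longer cultures and other cell sources need checking, and you should omit each drug individually before dropping any.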